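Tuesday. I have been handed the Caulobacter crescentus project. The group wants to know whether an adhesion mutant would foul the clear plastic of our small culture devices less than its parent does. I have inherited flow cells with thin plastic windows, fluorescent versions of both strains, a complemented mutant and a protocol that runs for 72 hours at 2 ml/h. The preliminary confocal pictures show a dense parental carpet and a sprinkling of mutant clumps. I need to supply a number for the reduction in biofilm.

Most people would begin by adding SYTO 9 at the usual flow and dividing mutant biomass by parental biomass, and I nearly planned just that. But what would carry an unattached cell away at 2 ml/h? Wall shear is about 6μQ/(wh²), from viscosity, flow rate, width and depth. For my channels, 4 mm wide and 1 mm deep, that is under 1 mPa. Settled cells could stay, and the dye would light up even the dead ones. They would add proportionally little to the carpet but might be most of the mutant's signal, so I would underestimate the reduction every time.

Above all, then, I need one faster flush, applied equally to all channels before the final images. No rate is established for this, so I will sacrifice some parental channels, raising the flow by stages. I want the rate and duration at which drifting stops and biomass steadies while the carpet remains whole. I will write down minutes and ml/h, since the dial setting means nothing with different tubing.

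On the day, I will image the reporter at stored positions, flush with complete medium at growth temperature, and image those positions again. The second biomass over the first gives my retained fraction. After dropping back to 2 ml/h, I will add SYTO 9 and propidium iodide, having checked that I can distinguish them from the reporter. I will measure retained biomass and the share with damaged membranes, and note filaments as a sign of blocked division.

I also need to see that the parent survived intact, that the mutant grows in this medium in a flask, and that complementation brings back biofilm that holds.

Clumps that leave go down as loosely associated cells, and living clumps that stay count as reduced biofilm. I cannot predict the split. Since I could also dislodge real, delicate biofilm, which matters for fouling, I will report both sets of measurements.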